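How much can a gene do after you have turned it off? Consider bacteria carrying a jumping DNA element together with a hyperactive enzyme that moves it. The enzyme's gene is repressed, yet the strain can die out over successive passages. Probably a trickle of enzyme causes premature jumps, and the losses compound.

Or consider a mouse whose Sema6a gene is interrupted by an inserted cassette. One retinal cell type looks normal, although a true deletion disturbs it. Some transcripts probably splice around the obstacle. In each case, a remnant that everyone rounds down to nothing appears to decide the outcome.

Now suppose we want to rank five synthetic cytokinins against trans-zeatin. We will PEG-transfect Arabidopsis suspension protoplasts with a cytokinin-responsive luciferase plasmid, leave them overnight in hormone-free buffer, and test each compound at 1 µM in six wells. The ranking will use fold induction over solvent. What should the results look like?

We too are rounding down, by equating no inducer with no expression. Give a small leak enough time and it can rival the effect under study. Our promoter, like the interrupted mouse gene, still functions, and the night gives it the opportunity that repeated passages give the bacterial enzyme. Luciferase probably piles up in every well. Fold induction is one plus signal over background, so all our compounds will crowd towards one, and we might discard a useful one as inactive.

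In these protoplasts, resting overnight raises the background enough to hide most of the reporter's response, even while native genes remain inducible. The cure here lies in the timetable. Transfect in the morning. Six hours after washing, add 200 µM luciferin and record an hour's baseline. At seven hours, add the compounds and keep reading, then rank them using both the ratio and the difference of treated and solvent curve areas.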